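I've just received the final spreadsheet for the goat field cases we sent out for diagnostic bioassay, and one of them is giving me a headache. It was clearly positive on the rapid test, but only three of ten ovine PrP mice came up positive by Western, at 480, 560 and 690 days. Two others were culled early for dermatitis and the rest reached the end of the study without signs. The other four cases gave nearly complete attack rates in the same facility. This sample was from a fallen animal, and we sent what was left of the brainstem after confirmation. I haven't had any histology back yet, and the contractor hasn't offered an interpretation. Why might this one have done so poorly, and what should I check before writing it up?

Low infectivity in the piece you sent is the likeliest explanation. Confirmation often uses up the obex, and the remaining brainstem can contain much less agent, especially in a preclinical animal. Few positives with long, scattered incubations fit that well. Autolysis may have contributed, although prions survive it fairly well.

The main alternative is a strain that transmits poorly to that line, or a mismatch with the goat's PrP genotype. Atypical scrapie is also worth excluding, because brainstem levels are low and routine Westerns can miss it.

The quickest check is to blot any retained inoculum in dilutions beside the four successful ones. A weak signal supports low dose, while a comparable one points towards strain or genotype. Review the original blot, sequence the goat's PRNP, and ask the contractor about the line's PrP allele, homogenate concentration, any heat treatment and each positive mouse's banding pattern.

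Also confirm that all five survivors were tested, and request brain immunohistochemistry, plus spleen testing if available, since they could be subclinically infected. Get the dermatitis cull dates and results, excluding those mice only if they were negative and died too early to be informative.

Write it up as positive transmission with an incomplete attack rate, giving individual times and marking histology as pending. If strain identity matters, a second passage should help separate the explanations. BSE is unlikely, but can transmit poorly to VRQ mice, so if yours are VRQ and the inoculum blots strongly, compare the same homogenate in ovine ARQ and bovine PrP mice. Better transmission in both would raise that suspicion.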